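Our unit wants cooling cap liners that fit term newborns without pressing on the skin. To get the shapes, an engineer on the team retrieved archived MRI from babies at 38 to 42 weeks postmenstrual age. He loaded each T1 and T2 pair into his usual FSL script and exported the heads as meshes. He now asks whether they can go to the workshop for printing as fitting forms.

Rebuild the heads from T1 alone before printing anything. His script gives Betsurf both contrasts, which can make the larger scalp errors two to three times as big as with T1 only. Being at term does not protect these babies. A fainter skin edge on T2 may draw the fit away, although that explanation is unproven.

He should discard scans with missing scalp, motion or swelling. For every candidate T1 threshold, he should calculate w0 × w1 × (m0 − m1)², with w the share of voxels and m their mean intensity below and above it. The highest score defines the head mask, which he fills in all three planes before taking the outermost voxel layer.

He should also run Betsurf without T2 and compare both outputs with manual outlines, measuring nearest distances each way. A mean below one voxel can conceal a centimetre-sized dent that the printer would faithfully reproduce. When means are similar, the lower 95th percentile and maximum should win. That will probably favour thresholding, but support comes from little data, so his own check matters.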